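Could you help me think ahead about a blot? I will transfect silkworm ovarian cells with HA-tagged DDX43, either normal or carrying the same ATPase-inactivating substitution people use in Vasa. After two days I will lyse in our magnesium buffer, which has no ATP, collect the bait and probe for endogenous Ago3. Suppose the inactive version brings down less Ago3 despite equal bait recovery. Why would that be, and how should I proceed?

Expect that outcome. Under your conditions, DDX43's motif II E→Q mutant recovers less Ago3 than wild type, and the reason is not established. The mutant barely hydrolyzes ATP and clamps RNA in its presence, but gripping RNA does not guarantee keeping a protein partner.

Use your normal construct, exchange the lysis magnesium for 1 mM EDTA, and continue leaving ATP out. That raises Ago3 recovery, possibly by stalling the helicase or protecting a bridging RNA. Because nucleotide retains certain helicase partners while releasing others, also run one aliquot with magnesium plus ATP or AMP-PNP.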